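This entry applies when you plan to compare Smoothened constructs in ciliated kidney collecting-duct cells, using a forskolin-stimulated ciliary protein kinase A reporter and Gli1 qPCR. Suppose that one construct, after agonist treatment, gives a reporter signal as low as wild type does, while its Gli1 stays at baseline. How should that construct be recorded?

**Interpretation.** Both measurements may be correct. The mutant W622A/R632A/R633A gives this pattern in SAG-treated fibroblasts with inducible Smoothened, for unknown reasons. A low signal doesn't prove activation, and absent transcription doesn't prove lost suppression.

**Action.** The pattern isn't established in kidney cells, and findings vary among labs, so confirm it in yours. Run both assays with and without agonist, beside Smo-null and wild-type cells. If treated wild type matches null, fix the assay. If the controls separate and the pattern persists, record "suppresses the reporter, does not induce Gli1."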